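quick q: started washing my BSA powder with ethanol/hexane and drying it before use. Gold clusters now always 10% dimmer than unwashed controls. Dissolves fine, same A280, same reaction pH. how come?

Most likely you're stripping out the fatty acids bound to the BSA. They modestly raise the quantum yield, probably by making the clusters' surroundings more rigid or less polar. A280 mainly counts aromatic residues, so it wouldn't show this.

The next candidate is slight aggregation or thiol oxidation from the solvent and drying, which can happen even when the powder dissolves well. Residual ethanol is less likely, and longer vacuum drying at room temperature should fix that.

To tell them apart, run unwashed BSA, washed BSA, washed BSA dried overnight under vacuum, and washed BSA preincubated for an hour with six equivalents of palmitic acid (62 µL of 15 mg/mL in ethanol per 40 mg BSA). Include an ethanol-only control and compare at equal ages. Recovery with palmitic acid points to lipid removal, while recovery with drying points to solvent. If neither helps, look for extra oligomers on a nonreducing gel, and try a shorter, colder wash. Add palmitic acid to some freshly finished clusters too, since brightening would suggest that it affects emission rather than cluster formation.

If you don't need defatted protein, just skip the wash, or add palmitic acid before or just after synthesis, which may even beat your unwashed controls. If you do, buy one lot of fatty-acid-free BSA (expect similar dimming), or accept the 10%, since a reproducible loss that small rarely matters.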